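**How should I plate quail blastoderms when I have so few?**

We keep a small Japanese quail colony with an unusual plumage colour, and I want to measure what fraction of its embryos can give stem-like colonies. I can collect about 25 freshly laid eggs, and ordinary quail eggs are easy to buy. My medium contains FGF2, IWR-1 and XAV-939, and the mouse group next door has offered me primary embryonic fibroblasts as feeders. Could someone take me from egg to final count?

**Best answer**

Get the STO mouse fibroblast line before you open those eggs. In this medium, most chicken blastoderm cells differentiate on primary mouse embryonic fibroblasts (MEFs). Expect colonies from roughly one chicken embryo in ten on MEFs, even with both WNT inhibitors, and from most on STO. The reason is unknown, and the evidence comes from one laboratory and one chicken breed. Quail may rank the feeders differently, so first run these steps with bought eggs on both feeders, checking inhibitor doses as well.

1. Grow STO in DMEM with 10% fetal bovine serum. Treat with 10 µg/mL mitomycin C for two hours, wash, and freeze enough for seeding and passaging.
2. Thaw the feeders a day ahead into 24-well plates coated with 0.1% gelatin.
3. Gently pipette each area pellucida apart and give it its own well, with IWR-1, XAV-939 and 4 ng/mL FGF2. Leave out PD0325901 and CHIR-99021, which each reduce chicken colony formation.
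4. Feed daily. After two to three days, dissociate with Accutase for five to seven minutes and move the cells onto fresh feeders in 12-well plates.
5. Count an embryo as positive if it gives flat colonies of cells with large nuclei and prominent nucleoli. Divide positives by embryos seeded.
6. Compare POUV, SOX2 and NANOG with fresh quail blastoderm, stain for SSEA-1 after checking that it marks that tissue, and test embryoid bodies for all three germ layers.

Use STO for the colour line unless your pilot says otherwise. If most wells differentiate, examine the feeder before adding FGF2, since chicken cells passage less well at 10–20 ng/mL.

Plan for only several passages and weaker pluripotency gene expression than in the embryo. Freeze early and test a thaw. Keep breeding the birds too, because none of these assays shows germline contribution.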